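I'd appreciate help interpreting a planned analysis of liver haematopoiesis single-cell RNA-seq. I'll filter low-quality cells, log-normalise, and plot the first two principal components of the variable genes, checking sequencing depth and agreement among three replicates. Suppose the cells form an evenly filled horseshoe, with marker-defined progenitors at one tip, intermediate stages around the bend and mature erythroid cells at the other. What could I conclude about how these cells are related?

The first consideration is whether the projection creates the shape. PCA commonly draws a single gradient as an arch, because genes peaking midway separate the intermediates from both ends. That explains the curvature, but a linear projection would not ordinarily spread discrete populations evenly along a curve in marker order. They would tend to remain clumps.

The preparation could also blur populations together. Dissociation and pipetting rupture erythroid cells, releasing globin RNA, while droplet capture produces some doublets. To fill the bend, these mixtures would have to account for most intermediate cells, yet doublets usually make up only a few percent. Mixtures would also tend to lie between the tips and lack stage-specific markers. Warm enzymes induce stress genes, but have little reason to generate an ordered erythroid programme.

Other steps can change which cells remain and how they are spaced. Strainers and tube surfaces retain macrophage-bound erythroblasts, any red cell lysis buffer depletes late stages, and quality filters can discard mature cells because they express few genes. Log-normalisation leaves some dependence on depth. These effects may thin or stretch the mature end, but are unlikely to invent the sequence, particularly if the depth and replicate checks are satisfactory.

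The reasonable conclusion is that the cells form a continuous transcriptional progression from progenitors through intermediates to mature erythroid cells, consistent with one differentiation trajectory. Position along the arc gives an approximate maturation order, with direction supplied by the markers. The bend itself implies no branch, reversal or special similarity between the tips, and the plot does not measure elapsed time or prove individual cell ancestry.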